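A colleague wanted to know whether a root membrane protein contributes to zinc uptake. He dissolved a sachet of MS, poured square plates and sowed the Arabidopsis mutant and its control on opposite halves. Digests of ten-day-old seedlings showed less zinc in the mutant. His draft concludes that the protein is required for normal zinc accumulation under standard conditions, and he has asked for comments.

The claim about standard conditions needs checking. Packaged MS sometimes includes roughly 50 µM citrate, which the published formula omits. This can cut seedling iron and separate genotypes in zinc, so split plates offer no protection. The evidence is narrow, and he should test his own mutant.

He should weigh out the salts individually, supplement portions with 0, 50 and 100 µM citrate at pH 5.7, and repeat the day 10 comparison beside the sachet medium. A mutant-to-control zinc ratio that drops only with citrate would indicate a real but conditional defect.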